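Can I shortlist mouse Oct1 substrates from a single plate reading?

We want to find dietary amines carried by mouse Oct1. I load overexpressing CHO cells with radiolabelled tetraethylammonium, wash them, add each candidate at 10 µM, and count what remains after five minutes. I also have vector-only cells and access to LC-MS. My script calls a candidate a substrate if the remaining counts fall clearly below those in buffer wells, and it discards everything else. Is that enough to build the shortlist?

Change the discard rule, and look especially at wells with more label than buffer. Your script assumes that an incoming substrate speeds the probe's exit. With OCT1, a real substrate can instead hold the probe in, giving around double the retention by two minutes at a concentration far below its uptake Km. It may do this by collecting in the cytoplasm and blocking export. That size has little evidence behind it and may not carry over to your mouse system, so check as follows.

First, express every well as a candidate-to-buffer ratio and follow up reproducible departures in either direction.

Second, measure candidate uptake directly by LC-MS in Oct1 and vector cells. This is the deciding test, and every apparent negative needs it before being discarded.

Third, estimate internal exposure where you have kinetics. Influx is Vmax × S/(Km + S), which you multiply by time and divide by cell water. At 180 pmol/min/mg and an assumed 6 µL/mg, a candidate could reach 30 µM in a minute despite low occupancy outside.

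Fourth, test uptake with 2 µM probe and 20 µM candidate, then swap their roles. Calculate inhibition as 100 × [1 − (treated − vector)/(untreated − vector)], and don't let your script clip it. Repeatable negative numbers mean enhanced accumulation, which you should confirm across about 0.3 to 50 µM of each compound. Numbers over 100 may mean stimulated efflux. A zero does not rule out a large effect on export.

Finally, run time courses in both lines. Preload for 60 minutes, wash twice, add buffer or candidate, and count at zero, 20 seconds, and 2, 5 and 10 minutes. Simple exponential loss gives ln(ratio) = (k_buffer − k_treated) × t. If the ratio rises quickly and then levels off, that model is inadequate, and your five-minute reading has missed when the effect happened.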